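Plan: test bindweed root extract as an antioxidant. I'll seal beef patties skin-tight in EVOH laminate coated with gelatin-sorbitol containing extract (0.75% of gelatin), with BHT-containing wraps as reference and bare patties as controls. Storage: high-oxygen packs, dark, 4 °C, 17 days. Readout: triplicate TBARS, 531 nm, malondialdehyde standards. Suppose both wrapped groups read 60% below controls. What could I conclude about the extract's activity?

Let's follow an unsaturated lipid in each patty. In the bare one, oxygen from the pack keeps diffusing in for 17 days. Whenever our lipid becomes a radical, oxygen is there to carry the chain forward, and the resulting peroxides break down to the malondialdehyde we measure.

Now we put that lipid under skin-tight EVOH laminate, which is an excellent oxygen barrier. At first it meets the oxygen mixed in during mincing, but the meat consumes that over roughly hours to a day or two. From then on, it hardly experiences the high-oxygen atmosphere at all. Oxidation slows whether the coating holds bindweed, BHT or nothing.

Could that account for a 60% reduction? It easily could, because we are effectively comparing vacuum-packed beef with high-oxygen beef. We might hope that moisture weakens the EVOH, but in a chilled laminate it remains a strong barrier compared with no wrap. Matching BHT doesn't rescue the argument either, since two oxygen-starved groups would read alike even if one additive were inactive.

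So we can conclude that the complete wraps lowered TBARS, most likely mainly by excluding oxygen. We can't say that the extract is active, or that it equals BHT. We need the same laminate and gelatin-sorbitol coating without additive, sealed identically, and only a reduction below that blank belongs to the extract. Since that blank may leave little oxidation to prevent, we should also compare blank, extract and BHT coatings on an oxygen-permeable film, where BHT beating the blank would show that the test can detect protection.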